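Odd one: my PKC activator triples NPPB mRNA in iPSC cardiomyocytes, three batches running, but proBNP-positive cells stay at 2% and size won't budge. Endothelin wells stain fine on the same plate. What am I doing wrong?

Probably nothing. In iPSC cardiomyocytes, proBNP staining can miss a real threefold rise in NPPB. Endothelin often gives tenfold or more, so good staining in those wells doesn't show that you can detect a moderate response. Unchanged size is also common, even with endothelin, possibly because the cells are flat and immature. Keep qPCR as your deciding assay, add NPPA, and run endothelin and your activator together to see how far apart they are.

If you also need a protein response, there are three explanations worth testing:

- The response is too small for a positive/negative cutoff. Reanalyze your existing images for perinuclear proBNP intensity per cell. If the whole distribution shifts, use intensity as a supporting readout and try a wider dose range.

- The peptide is being secreted. PKC activation promotes natriuretic peptide release, so cells can make more without accumulating it. If you aren't already doing so, add brefeldin A at 5 to 10 µg/mL for the final three hours, including in controls.

- The signal is brief. Sustained exposure to phorbol esters or bryostatin downregulates some PKC isoforms, while diacylglycerol analogs are rapidly metabolized. This moves to the top of the list if you collect RNA early and stain a day or two later. Stain earlier, and try a lower dose for the first group or repeat dosing for the second.

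One experiment should separate them. Run vehicle, 10 nM endothelin and three activator doses (1, 10 and 100 nM if it's PMA) for 6, 24 and 48 hours. Stain with and without brefeldin A, and collect RNA and medium from parallel wells without it. More NT-proBNP in the medium, with staining rescued by brefeldin, points to secretion. An early peak that fades points to timing, while mRNA consistently far below endothelin means it's just a weaker stimulus.

For size, use subconfluent cells in serum-free medium at 48 to 72 hours. If endothelin doesn't enlarge them either, area is uninformative in your cultures, but the stimulation hasn't failed.

If protein and size still stay flat, report NPPB induction without detectable hypertrophy. Blocking the mRNA rise with a PKC inhibitor, such as 1 µM Gö 6983, would support it being on target.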